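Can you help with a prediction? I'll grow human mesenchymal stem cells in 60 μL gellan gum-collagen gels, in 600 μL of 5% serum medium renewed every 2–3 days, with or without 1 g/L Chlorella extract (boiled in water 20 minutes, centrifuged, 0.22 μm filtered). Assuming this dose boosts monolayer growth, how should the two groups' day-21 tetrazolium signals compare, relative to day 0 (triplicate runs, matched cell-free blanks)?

The monolayer benefit should carry over if the active components reach the cells, so I'd first consider diffusion. A 60 μL gel is only a few millimetres across, and gellan gum-collagen is mostly water. As a rough estimate, small nutrients and peptides will reach its centre within hours, and protein-sized molecules within a day or few. That is short against 21 days, and a tenfold volume of regularly renewed medium should maintain the supply even if some material binds to the gel. Serum factors reach the cells by the same route, so the gel is unlikely to hide the effect.

Your matched blanks account for any colour or direct tetrazolium reduction from the extract. Cells often divide more slowly in gels than on plastic, so the size of the gain may differ from your monolayer result.

I'd expect the extract group to show a higher blank-corrected day-21 to day-0 ratio than the controls, reflecting greater total metabolic activity and consistent with more viable cells.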